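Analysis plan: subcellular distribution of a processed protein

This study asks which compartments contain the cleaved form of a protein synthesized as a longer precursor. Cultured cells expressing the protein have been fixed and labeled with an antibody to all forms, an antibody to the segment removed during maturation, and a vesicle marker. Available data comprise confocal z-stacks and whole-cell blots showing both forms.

The primary comparison will be the difference between the two stains in experimental cells versus cells containing only precursor. An epitope exposed on a blot may be concealed in fixed vesicles, so subtracting channels could count precursor as product.

Controls will qualify by showing precursor without detectable product on a reducing blot. Inhibitor exposure alone will not qualify them. All samples will be stained and acquired identically.

Outcomes for each antibody will be the coefficient of variation (100 × standard deviation / mean intensity, in summed stacks of cytoplasm without nuclei) and three-dimensional Pearson correlation with the marker. We will compare means from a minimum of three independent cultures.

A discrepancy confined to cleaving cells will support assignment, subject to confirmation by vesicle blots. If controls share the discrepancy, or cannot be obtained, vesicle contents will be reported as cleaved protein, masked precursor or a mixture.

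Because evidence for masking is limited and indirect, we will also verify antibody specificity in knockouts and recognition of both endogenous and introduced protein.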